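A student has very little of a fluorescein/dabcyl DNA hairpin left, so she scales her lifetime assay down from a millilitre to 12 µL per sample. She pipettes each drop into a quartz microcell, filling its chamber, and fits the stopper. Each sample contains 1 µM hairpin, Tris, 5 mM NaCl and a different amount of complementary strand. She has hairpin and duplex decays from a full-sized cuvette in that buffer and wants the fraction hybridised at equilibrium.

Question 1. When does miniaturising a hairpin lifetime assay call for a different buffer?

It does so when a low-salt sample becomes droplets in perfluorodecalin with perfluorooctanol. The decay can then be distorted, apparently through the liquid interface, even if it is insensitive to salt in bulk. One would start at 150 mM NaCl and check for agreement with a cuvette.

Question 2. Does that apply to this student's samples?

It does not, because her drops fill a quartz chamber and touch no carrier oil. A microcell is simply a smaller cuvette. She should stay at 5 mM NaCl and use her existing references. Extra salt could shift the very equilibrium she wants to measure.

Question 3. How should she obtain the hybridised fraction?

She should let the samples equilibrate, then record their decays and the instrument response in the microcell. After scaling each reference so that its amplitudes total one, she fits F = (1−α)F_hairpin + αF_duplex, convolved with that response, with the references held fixed. The fitted α is her answer.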